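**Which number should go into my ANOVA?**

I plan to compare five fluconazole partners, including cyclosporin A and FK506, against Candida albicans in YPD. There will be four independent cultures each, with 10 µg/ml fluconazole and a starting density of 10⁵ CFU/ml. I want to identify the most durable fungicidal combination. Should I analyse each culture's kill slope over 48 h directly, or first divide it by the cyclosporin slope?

**Best answer**

Both versions assume that a response keeps its initial course for as long as the treatment stays on. Often it turns around, probably as the organism adjusts. In zebrafish larvae given fresh kinase inhibitor every day, the target's phosphorylation can drop and then climb back to normal, possibly through feedback.

Your equivalent of that phosphorylation is the viable count. A slope fitted to its descent will miss a later climb, and your ANOVA could confidently favour a combination that doesn't hold.

Use neither slope. Early killing doesn't predict the final outcome with these drugs: cyclosporin and FK506 both look good at 24 h and allow regrowth by 72 h, while brefeldin A starts out similarly and keeps counts at the detection limit. Why they differ isn't known.

Extend daily sampling to 72 h and analyse log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h) for each culture, reporting 24 h killing separately. Plating 100 µl of undiluted, washed cells gives a limit of 10 CFU/ml. Don't enter values below that as exact numbers. Call those combinations tied, and try larger plated volumes or lower partner doses to separate them.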